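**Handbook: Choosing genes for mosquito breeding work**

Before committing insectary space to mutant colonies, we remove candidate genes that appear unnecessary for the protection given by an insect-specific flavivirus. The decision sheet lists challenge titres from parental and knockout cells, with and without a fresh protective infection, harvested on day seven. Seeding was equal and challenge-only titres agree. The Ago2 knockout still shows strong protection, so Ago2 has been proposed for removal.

These knockouts spent a week infected while lacking antiviral RNA interference, which is long enough for a benign virus to wreck a culture.

1. Keep Ago2 listed for now, because dying cells can look protected even when real protection is gone.
2. Repeat the protective infection alone through day seven, with microscopy and MTT. Seeding counts and challenge-only wells cannot reveal this delayed injury.
3. Calculate each line's viability as 100 × infected signal / mock signal, which allows for baseline differences.
4. Remove Ago2 only if protection persists with comparably healthy cells. Otherwise, its role remains unknown.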